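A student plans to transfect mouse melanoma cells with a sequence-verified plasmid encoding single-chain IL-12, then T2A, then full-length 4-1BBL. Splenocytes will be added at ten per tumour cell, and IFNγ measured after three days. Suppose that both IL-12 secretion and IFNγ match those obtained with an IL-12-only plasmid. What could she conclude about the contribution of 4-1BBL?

Model answer: The experiment links two products with different destinations, but verifies only the upstream one. Successful secretion says little about a membrane protein translated afterwards. If that protein needs its N-terminus to face the cytosol, it can be largely missing from the surface, conceivably because the earlier signal peptide has already committed the ribosome to export. This explanation remains a hypothesis.

4-1BBL has that type II orientation, and placing it after IL-12 can leave almost no ligand-positive cells. Equal IFNγ is therefore what she might see even if costimulation were valuable. Calling the ligand redundant would confuse its absence with a lack of effect.

To test its contribution, she should encode the membrane protein first, as 4-1BBL without a stop codon, T2A, and IL-12 with its own signal peptide. For this pair, position outweighs keeping the receptor-binding end free of the 2A remnant. She should include separate plasmids at equal total DNA, since the remnant may lower potency. The co-culture becomes interpretable once flow cytometry of unpermeabilised cells and an ELISA, both at about 48 hours, show that the reordered construct supplies ligand and cytokine.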